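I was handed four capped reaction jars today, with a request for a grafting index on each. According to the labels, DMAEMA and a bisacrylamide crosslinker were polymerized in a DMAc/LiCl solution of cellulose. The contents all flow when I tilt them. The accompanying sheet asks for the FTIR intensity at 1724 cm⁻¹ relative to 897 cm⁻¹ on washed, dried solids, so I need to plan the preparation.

The ester band counts all PDMAEMA present, attached or otherwise. These jars could hold enough insoluble microgel to dominate it, and adding water would bury that gel in cellulose. Since the particles are coarse, near 30 µm, I can remove them first. I'll make a fivefold dilution in DMAc/LiCl, spin it for ten minutes near 1,450 × g, and filter the supernatant at 10–16 µm. Then I'll precipitate, wash, dry and measure the filtrate's solid. An unseparated aliquot from each jar will tell me how much the particles would have added.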